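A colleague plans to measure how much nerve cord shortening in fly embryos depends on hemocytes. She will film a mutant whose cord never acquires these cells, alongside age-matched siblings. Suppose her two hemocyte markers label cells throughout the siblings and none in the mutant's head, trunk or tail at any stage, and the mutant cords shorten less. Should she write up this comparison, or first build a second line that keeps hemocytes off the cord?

Most people would simply compare mutant with siblings, and here that is right. A second line is needed when the cord is bare because its hemocytes are stuck elsewhere. Cells held in the head by dominant-negative Rac can keep secreting and signaling, and can impair shortening more than their absence does. Her mutant has no hemocytes in the head or anywhere else, so it already provides a verified cell-free group. She should write up the comparison as the effect of losing all hemocyte functions together.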